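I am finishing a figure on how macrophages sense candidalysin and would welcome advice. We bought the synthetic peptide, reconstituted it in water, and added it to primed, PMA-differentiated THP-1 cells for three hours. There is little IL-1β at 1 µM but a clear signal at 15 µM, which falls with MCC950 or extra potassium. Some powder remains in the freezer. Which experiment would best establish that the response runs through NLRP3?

Most people would add a caspase-1 inhibitor, but that would also block a particle response. Candidalysin in water can be largely microparticles, which understate its activity and can activate NLRP3 themselves.

Instead, dissolve your powder directly in neat DMSO at 1 mM. Test around 1 µM and below, with matched 1% DMSO controls. Check both preparations for particles at 200×, then repeat MCC950 on each. Inhibition only with the particulate stock points to an artefact, without excluding NLRP3 activation during infection. Other groups' results are mixed, so confirm this in your cells.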